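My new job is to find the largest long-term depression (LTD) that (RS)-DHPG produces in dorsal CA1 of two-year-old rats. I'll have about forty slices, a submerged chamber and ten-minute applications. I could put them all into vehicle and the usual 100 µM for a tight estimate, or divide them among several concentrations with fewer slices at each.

The first option assumes that a familiar dose is a saturating one. But saturation belongs to a particular readout, and if mine hasn't levelled off, extra replicates will just give me a precise underestimate.

Receptor assays are nearly saturated at 100 µM, yet LTD in young adult CA1 reaches only about half its maximum, with EC50s around 120 µM dorsally and 70 µM ventrally. The reason isn't known, and I can't assume those numbers hold in old rats. Still, I could easily report half the true answer.

I'll divide the slices. Young dorsal tissue needs about 1 mM, so I'll run vehicle, 10, 30, 100, 300, 1,000 and 3,000 µM, five slices each, watching fibre volley stability. The spare slices will test whether mGlu1 plus mGlu5 antagonists prevent the millimolar effect. I'll call it a maximum only if 1 and 3 mM match and the fitted plateau is tight.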